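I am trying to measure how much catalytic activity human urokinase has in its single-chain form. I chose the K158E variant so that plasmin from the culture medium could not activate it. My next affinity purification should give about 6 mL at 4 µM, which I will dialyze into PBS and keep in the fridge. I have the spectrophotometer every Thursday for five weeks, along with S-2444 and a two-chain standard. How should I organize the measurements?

Change the storage first. K158E resists plasmin, but it can still be cut after residue 158, apparently by urokinase itself. A month in the fridge can activate a percent or two, which would swamp an intrinsic activity of a few tenths of a percent.

Straight after dialysis, put the protein in PBS, pH 7.4, with 10 mM benzamidine. Each Thursday, concentrate one aliquot if necessary, then remove the inhibitor by size exclusion, since any carryover lowers the rate. Assay at once with 100 nM protein and 50 µM S-2444 at 37 °C, beside a blank and your standard. Discard leftovers. The column cannot remove two-chain enzyme, so run reducing and nonreducing gels too. Bands near 36 and 24 kDa upon reduction indicate activation.

Calculate the apparent active fraction as f = v / [kcat × E × S / (KM + S)], using the blank-corrected rate v, total enzyme E, substrate concentration S and your standard's constants.

Evidence for mutant activation is limited, and five weeks of protection is unproven, so track f from the first day. If it rises beyond replicate error, make a new batch. If fresh protein matches the blank, report an upper limit.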